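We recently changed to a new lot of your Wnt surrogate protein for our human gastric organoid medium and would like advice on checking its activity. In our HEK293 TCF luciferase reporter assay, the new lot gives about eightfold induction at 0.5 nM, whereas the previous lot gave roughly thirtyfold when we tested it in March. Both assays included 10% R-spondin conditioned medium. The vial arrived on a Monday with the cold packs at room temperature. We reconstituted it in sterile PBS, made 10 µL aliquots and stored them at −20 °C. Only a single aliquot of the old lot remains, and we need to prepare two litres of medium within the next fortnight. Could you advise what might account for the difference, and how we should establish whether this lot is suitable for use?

The most likely explanation is variation between the two assays, although some loss of active protein is also possible. Eightfold induction shows that the new lot is active, but only a side-by-side test will establish its relative potency.

Fold induction depends strongly on reporter passage, cell density and background, and especially on the batch and age of the R-spondin conditioned medium, so please compare your raw control readings with those from March. The next possibility is adsorption, since small aliquots in PBS without carrier can lose protein to the tube. Unless the datasheet specifies otherwise, reconstitute future vials with 0.1% BSA and store them in low-binding tubes at −80 °C. Warm shipping is less likely to matter, as lyophilised proteins generally tolerate a few days at ambient temperature, but neither that nor a true lot difference is excluded.

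We suggest testing both lots on one plate, in triplicate, using threefold dilutions from about 5 nM to 0.002 nM in BSA-containing medium. Use one batch of R-spondin throughout, and include untreated and R-spondin-only wells, plus 5 to 10 µM CHIR99021 to check the reporter. Thaw the old aliquot only once, reserving some for organoids.

If the curves overlap, with EC50 values within about twofold, use the new lot as usual. If it reaches the same plateau but needs more protein, increase the concentration accordingly. If the plateau is clearly lower or the shift exceeds about threefold, send us both lot numbers, the curves and the delivery details so that we can investigate and discuss a replacement.

On the same day, split an established gastric line into the new lot at 0.5, 1 and 2 nM, alongside old-lot and no-Wnt controls. Compare growth over 10 to 12 days, including one passage, as weak Wnt activity may only show after splitting. Meanwhile, prepare your two litres without surrogate and add it to each week's portion, so that none is wasted.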